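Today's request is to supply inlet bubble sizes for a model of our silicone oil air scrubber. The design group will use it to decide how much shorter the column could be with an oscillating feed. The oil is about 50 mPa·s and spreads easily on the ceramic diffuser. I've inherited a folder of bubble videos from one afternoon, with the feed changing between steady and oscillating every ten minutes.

The height saving depends on a true steady diameter, and these videos may not contain one. Once oscillated in such a liquid, a diffuser can make steady bubbles roughly a third smaller for thirty minutes, perhaps until dried. Averaging the steady clips would undersell the saving.

I'll check the log and keep as baseline only stabilized footage preceding all oscillation, including warm-up. Comparing it with later clips will test the carryover, which is uncertain for this oil. If none qualifies, I'll clean and dry the rig and refilm, finishing steady flow before starting oscillation.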